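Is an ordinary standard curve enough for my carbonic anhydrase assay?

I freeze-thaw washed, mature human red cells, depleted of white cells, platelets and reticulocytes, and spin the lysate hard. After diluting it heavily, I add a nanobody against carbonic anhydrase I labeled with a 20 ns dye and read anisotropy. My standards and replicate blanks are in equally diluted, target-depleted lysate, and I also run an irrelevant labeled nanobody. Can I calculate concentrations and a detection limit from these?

Yes, go ahead. In freeze-thaw lysates of nucleated cells, soluble DNA and RNA survive spinning and can raise a long-lifetime probe's anisotropy, so those samples need nuclease first. Your mature red cells have no nuclei and very little RNA, and you removed the cells that would supply more. Digestion would offer little.

Subtract the irrelevant nanobody's reading, fit the standards below saturation, and correct your concentrations for dilution. The detection limit is 3.3σ/slope, where σ is the standard deviation of your blanks. Keep hemoglobin matched across wells, since it absorbs light.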